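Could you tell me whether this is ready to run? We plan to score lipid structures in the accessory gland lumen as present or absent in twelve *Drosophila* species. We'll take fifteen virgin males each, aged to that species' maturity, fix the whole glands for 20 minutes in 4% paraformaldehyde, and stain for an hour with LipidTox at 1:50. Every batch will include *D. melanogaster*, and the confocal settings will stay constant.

Most people would ask whether mating or immaturity might leave some glands empty, but your mature virgins take care of that. My concern is that the reagent is supplied outside an enclosure and has to act inside it, with another species as your assurance that it can. Enclosures differ in what they admit, and a compound that stays outside produces no response, whatever lies within.

Bacterial geneticists may face the same problem. Feeding a cell wall ingredient rescues *E. coli* mutants that can't make it, but fails to yield such mutants in *Vibrio natriegens*, possibly because that species can't import it.

Your enclosure is the gland wall, which can keep dye out of the lumen in one species while its relatives stain well. You would then record a false absence. All fifteen males would share the barrier, and *D. melanogaster* would vouch only for the reagents and microscope.

So add a stage before you start. Code every faint or dark species as unknown, then puncture further glands and stain them, with a punctured positive species alongside. Confirm in transmitted light that secretion remains, and image near the hole. Luminal structures that now take up LipidTox count as present. Also inspect the lumen by differential interference contrast (DIC), and try a second dye, LysoTracker Deep Red at 1:100 for an hour. Enter absent only when the exposed contents are negative with both dyes and DIC shows nothing like the structures in your positives.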